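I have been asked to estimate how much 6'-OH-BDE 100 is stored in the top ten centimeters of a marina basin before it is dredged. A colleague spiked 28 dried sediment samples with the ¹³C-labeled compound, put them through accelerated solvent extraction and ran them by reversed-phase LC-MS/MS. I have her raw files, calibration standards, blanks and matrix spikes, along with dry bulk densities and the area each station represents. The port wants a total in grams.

My total will inherit any error in the concentrations, so I should start with the integration. This compound and its label both turn partly into an unidentified OH-pentaBDE that elutes a little earlier in the same transitions. The extraction promotes the change, so a window based on solvent standards leaves analyte out. The label compensates only if both forms convert equally and enough parent survives. Otherwise I could count a contaminated station as empty.

First I will overlay a standard and an extracted spike to measure the product's offset in both channels. Since sediment shifts retention, I will find the labeled pair in every injection and make the window wide enough for both. I will keep only native peaks that coelute with a labeled partner and show the confirmation transition, as other isomers share these transitions. Where the parent is missing, I still need to look for the product.

Then comes the essential calculation, for standards and blanks as well as samples:

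R = (native parent area + native product area)/(labeled parent area + labeled product area).

I will fit the standards to R = a × (native/labeled concentration ratio) + b and calculate C = [(R − b)/a] × M/W, with M in ng of label and W in g of dry sediment.

Nobody has verified that the two species respond alike. I will flag product-only detections and compare the product's share between channels, because disagreement could mean unequal conversion, an impure standard or a coeluting isomer. I also need label and native spike recoveries from summed areas, since corrected results may still be nearly twofold low.

Finally, I will multiply each C by dry bulk density in g/cm³, area in cm² and the 10 cm depth, add the stations and divide by 10⁹. The port will get that total with the recoveries beside it.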